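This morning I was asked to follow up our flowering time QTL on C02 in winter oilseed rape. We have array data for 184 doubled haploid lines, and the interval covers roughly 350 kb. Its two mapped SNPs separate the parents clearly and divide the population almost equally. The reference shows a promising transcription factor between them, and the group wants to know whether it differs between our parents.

Most people would start with C02-specific primers. I'll wait, because those SNPs could look just as good if one parent had lost this stretch and the probes were picking up its A homoeologue.

First I'll put the filtered-out markers back in chromosome order. Neighbours that all fail in one parent and the same ninety or so lines would suggest absence, despite the two working SNPs. Then I'll amplify both homoeologues with one primer pair and Sanger sequence across their distinguishing bases. If either parent shows only A peaks, I am probably investigating a missing segment.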